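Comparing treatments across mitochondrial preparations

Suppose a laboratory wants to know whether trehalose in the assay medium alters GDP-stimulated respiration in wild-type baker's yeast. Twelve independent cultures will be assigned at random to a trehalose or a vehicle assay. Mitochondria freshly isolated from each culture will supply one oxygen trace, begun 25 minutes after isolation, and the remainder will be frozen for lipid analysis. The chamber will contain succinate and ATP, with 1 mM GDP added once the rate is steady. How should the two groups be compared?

Each preparation contributes a single trace, taken at the same time after isolation. That makes an ordinary comparison of two independent groups appropriate.

Trouble arises when several aliquots of one fresh preparation are run in succession. GDP roughly doubles respiration in the first trace and raises it by only about a quarter thereafter, so a control mean containing the first trace can make an inert additive seem inhibitory. In that design, the first trace is reported separately and treatments are compared on a confirmed plateau. Here all twelve measurements are first traces, and neither group has an advantage of position or stock age. Nothing needs to be set aside.

The work proceeds in the usual way:

1. Spread the two conditions across working days, keeping growth, isolation, assay temperature and protein concentration consistent.
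2. Calibrate the electrode, and begin every assay with a clean, inhibitor-free chamber.
3. Add medium containing the assigned trehalose or vehicle. Start the trace at the scheduled 25 minutes and record the actual time.
4. Measure the steady rate of oxygen consumption, add GDP, and measure the new rate, using the same rules for choosing slopes throughout.
5. Calculate percentage stimulation as 100 × (rate after GDP − rate before GDP) ÷ rate before GDP.
6. Plot all twelve values and calculate each group's mean.
7. Estimate the difference between the means with a 95% confidence interval, for example by Welch's method, counting each preparation as one biological replicate.

First responses vary widely among preparations, so considerable scatter is to be expected. It widens the interval without favoring either condition.

The laboratory should keep all twelve traces, compare the groups as planned, and report the difference as the effect of trehalose on the initial GDP response.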